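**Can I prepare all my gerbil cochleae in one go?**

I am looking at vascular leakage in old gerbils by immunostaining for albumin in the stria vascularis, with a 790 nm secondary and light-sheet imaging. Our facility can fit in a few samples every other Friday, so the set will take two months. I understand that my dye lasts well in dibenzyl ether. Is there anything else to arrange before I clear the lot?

Arrange a separate clearing run for each Friday. The dye's lifetime tells you nothing about the tissue's background. In mouse cochleae, more than a week or two in dibenzyl ether brings out nonspecific strial fluorescence at 647 nm and especially in your channel. It can become stronger than the stain, and you could easily read it as leaked albumin. A background region beside the stria will not correct for it.

Time each run to finish just before your booking, and get the images within a week. Stagger the staining as well if you can. Leave the tubes still apart from occasional inversion while dehydrating, as rocking risks tearing the organ of Corti.

Your other option is ethanol dehydration followed directly by ethyl cinnamate, at least overnight. That buys several weeks in the dark at room temperature, but two months would need testing, as would visibility through the remaining pigment.

These timings come from one pigmented mouse strain and are unconfirmed in gerbils. Put cochleae without primary antibody through the same schedule and track strial brightness in each channel against days stored. Keep your storage shorter than the point where it starts climbing.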